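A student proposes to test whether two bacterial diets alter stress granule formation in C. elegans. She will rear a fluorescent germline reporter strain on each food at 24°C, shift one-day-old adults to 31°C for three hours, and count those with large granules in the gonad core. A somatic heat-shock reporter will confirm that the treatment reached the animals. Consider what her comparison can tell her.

1. What could conceal a dietary effect?

Rearing at 24°C itself almost eliminates large core granules, which normally appear in about 90% of heated animals grown at 20°C.

2. Would her somatic control warn her?

No, somatic hsp-16.2 induction remains normal. My bet is that the worms still sense heat and something changes specifically in the core.

3. What should she do?

She should raise both diet groups at 20°C from hatching, use a marker visible there, and image straight after heating, alongside unheated controls.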